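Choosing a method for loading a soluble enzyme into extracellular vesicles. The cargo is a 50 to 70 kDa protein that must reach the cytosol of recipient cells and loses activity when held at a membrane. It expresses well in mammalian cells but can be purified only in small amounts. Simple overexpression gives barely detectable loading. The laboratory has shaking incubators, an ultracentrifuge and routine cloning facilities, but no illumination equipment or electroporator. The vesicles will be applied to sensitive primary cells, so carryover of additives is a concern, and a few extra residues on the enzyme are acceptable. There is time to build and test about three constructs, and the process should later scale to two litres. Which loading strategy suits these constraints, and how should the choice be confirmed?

I would fuse the enzyme to the luminal C terminus of CD63 through a self-cleaving mini-intein, such as a DnaB or Mtu RecA variant engineered to cleave at its C terminus. CD63 carries the enzyme into vesicles and the intein frees it, with at most a few added residues. It needs no purified protein, light or inducer, so it scales easily. Some cleavage will occur before sorting, which costs yield.

For your three constructs, make that fusion, a version with a different intein or anchor such as CD81, and a non-cleaving mutant as the control. Your existing soluble construct provides the passive loading baseline.

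Transfect 30 to 50 ml of suspension HEK293 cells in serum-free medium with about 1 µg DNA per ml, culture at 37°C and harvest at 48 to 72 hours. Clear at 300 and 2,000 g, filter at 0.45 µm, pellet at 100,000 g for 90 minutes and wash once. Test each with and without VSV-G plasmid at about a tenth of the DNA, because endosomal escape often limits delivery. VSV-G stays in the product, so titrate it for toxicity on your primary cells early.

Confirm loading by blotting equal particle numbers for free and full-length enzyme. The free band should survive proteinase K unless Triton is added. Measure activity after lysis. Choose by free enzyme per particle at isolation, since DnaB and NS3 linkers tend to cleave no further in purified vesicles, even when warmed. Check an aliquot before relying on later release with any linker. The deciding test is a dose-dependent cytosolic effect in washed primary cells that exceeds both controls, with good viability. Uptake alone does not show delivery.

If the intein cleaves poorly with your enzyme, adjust the first few residues after the junction. My fallback would be an NS3 protease linker, run without inhibitor. Its cleavage appears slow enough to allow both loading and release, whereas cargo loaded under inhibitor tends to stay tethered. Rapamycin-based recruitment risks drug carryover, and light-controlled loading needs equipment you lack.

At two litres, concentrate by tangential flow filtration and finish by SEC if you can, since repeated ultracentrifuge runs will become the bottleneck.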